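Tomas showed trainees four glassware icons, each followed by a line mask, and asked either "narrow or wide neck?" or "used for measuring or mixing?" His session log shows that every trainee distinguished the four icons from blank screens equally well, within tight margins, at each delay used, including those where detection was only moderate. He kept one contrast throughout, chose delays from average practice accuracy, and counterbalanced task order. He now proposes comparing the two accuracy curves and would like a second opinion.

Tomas's plan is sound. The concern with two judgements on a few masked items is that the mask may conceal some items better than others. When the concealed items share an answer in just one task, observers can raise that score by giving the answer whenever nothing seems to appear.

His log rules this out. Detection was equal across icons for the same people and delays, including the middle range where differences would show. The benefit from such guessing is (c − 0.5)(b − a)/2, where a and b are the chances of seeing each category and c is the share of unseen trials assigned to the first. With a equal to b, the benefit is zero whatever answer a trainee favours. He needs neither new contrasts nor another pilot.

He can finish in the usual way:

1. Apply the planned exclusions identically to both tasks, so that data cleaning favours neither.
2. Calculate the proportion correct for each trainee, task and delay, and plot it to confirm that the delays cover the rising part of both curves.
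3. Fit a psychometric curve for each trainee and task, with chance at 50% for two equally frequent answers. Check that the curves follow the points.
4. Read off the delay giving 75% correct on each curve, provided it lies within the range tested.
5. Subtract one task's threshold from the other's within each trainee. Report the mean difference with a confidence interval, treating trainees as the independent units.

If the interval excludes zero, he can conclude that one judgement needs more time before the mask for these icons. The wording should stay that specific, since the two questions may rely on different visual features and he has used only four drawings.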